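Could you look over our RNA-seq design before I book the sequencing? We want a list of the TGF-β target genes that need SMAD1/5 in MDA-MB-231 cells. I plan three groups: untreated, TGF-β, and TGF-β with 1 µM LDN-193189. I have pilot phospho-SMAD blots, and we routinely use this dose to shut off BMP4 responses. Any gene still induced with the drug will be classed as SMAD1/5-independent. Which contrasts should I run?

Change the third group first, or your independent list may contain dependent genes. The dose that silences BMP4 leaves some SMAD1/5 phosphorylation when the ligand is TGF-β, and that remainder could sustain transcription. Adding 0.125–0.25 µM SB-431542 to the LDN-193189 removes it while largely sparing SMAD2.

Settle the dose with a blot about one hour after stimulation. Keep LDN-193189 at 1 µM and take the lowest SB-431542 concentration that brings phospho-SMAD1/5 down to the untreated level with phospho-SMAD2 nearly unchanged. Then check by qPCR that ID1 and ID3 induction drops sharply while JUNB induction survives. If JUNB suffers, use less SB-431542.

Sequence untreated cells alongside cells given TGF-β with vehicle, each drug separately, the pair, or 10 µM SB-431542, which shuts down both SMAD arms. Your main contrast is the pair against vehicle. The group given only low-dose SB-431542 helps flag genes that are sensitive to slight TGFBR1 inhibition.

Confirm the candidates you care most about by deleting SMAD1 and SMAD5, since partial knockdown can also hide dependence.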